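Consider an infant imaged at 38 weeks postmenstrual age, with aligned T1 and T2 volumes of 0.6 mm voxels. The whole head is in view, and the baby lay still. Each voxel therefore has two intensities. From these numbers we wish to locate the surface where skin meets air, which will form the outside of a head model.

Air returns almost no signal, while scalp is bright on T1. This suggests dividing T1 intensities into two classes.

A candidate threshold gives voxel fractions w0 and w1, with means m0 and m1. The overall mean is m = w0 × m0 + w1 × m1. The variance between classes is w0 × (m0 − m)² + w1 × (m1 − m)², which simplifies to w0 × w1 × (m0 − m1)². Total variance is fixed, so maximising this expression gives the tightest classes. Dark bone and fluid leave holes, so fill the mask in all three planes before taking its outermost voxel layer.

Nothing here requires T2, whose weaker scalp edge may drag a joint fit away. That explanation is untested, but supplying both images to FSL Betsurf can roughly double mean error and inflate the 95th percentile further still, in preterm and term infants alike. Thresholding roughly equals T1-only Betsurf on average, with much smaller worst misses.

These magnitudes are uncertain, so check mean, 95th-percentile and maximum distances to manual outlines in both directions.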